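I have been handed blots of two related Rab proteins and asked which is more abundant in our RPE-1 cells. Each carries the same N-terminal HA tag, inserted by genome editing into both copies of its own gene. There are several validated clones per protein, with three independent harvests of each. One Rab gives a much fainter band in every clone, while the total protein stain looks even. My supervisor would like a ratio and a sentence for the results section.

Two relatives with one tag and very different bands make me pause. When such proteins come from transfected plasmids, the backbone can hold back one coding sequence much more than the other, even though both sit in the same vector. In that case I would put both into a second vector with a different 5′ untranslated region before saying anything about the proteins.

These tags, however, are in the chromosomal genes. Each Rab is made from its own promoter with its own untranslated regions, and no expression vector is involved. If those native sequences favor one Rab, that is part of the abundance I was asked to measure. Recloning would tell me nothing about it, so I will do the ordinary quantification.

1. I will run a twofold dilution series of the lysates and find loads at which both HA signals are proportional to input, with no saturation.
2. I will put clones for both proteins on the same membrane, alongside unedited cells to identify nonspecific bands.
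3. I will subtract local background from each band and divide by the total protein signal in its lane.
4. I will average the harvests within each clone, then compare the two sets of clones on a log scale. That keeps repeat harvests from being counted as extra clones.
5. I will convert the difference in mean log signal back into a fold difference and give its confidence interval.

The shared tag lets me use one antibody for both proteins, and agreement among clones argues against a clonal oddity. If the numbers bear out the images, I will write that one endogenously tagged Rab is less abundant than the other in RPE-1 cells under our culture conditions, and give the measured ratio.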